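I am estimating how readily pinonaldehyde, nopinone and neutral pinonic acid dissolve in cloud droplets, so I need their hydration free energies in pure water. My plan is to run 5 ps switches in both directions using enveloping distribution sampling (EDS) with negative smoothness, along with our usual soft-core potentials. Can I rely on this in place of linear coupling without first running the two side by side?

Yes. For small molecules switched this quickly in water, EDS is the default and needs no preliminary comparison. Its dissipation, averaged over both directions, is almost always below that of linear coupling with identical soft cores. Bulky solutes like your terpene products benefit most, because the saving lies mainly in cavity formation. Going linear can add some 2 kJ/mol of error.

Sample the decoupled state A and coupled state B, and take the mean μ and standard deviation σ of U_B−U_A in each. Keeping both Lennard-Jones and electrostatic soft cores, switch with

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Start from s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B), and slide the offset as E = (1−λ)μ_A + λμ_B.

Accuracy at 5 ps approaches 4 kJ/mol for most solutes. EDS will not rescue 1–3 ps switches, and by 10 ps linear coupling is just as accurate. Go ahead at 5 ps, add μ_B back to each A-to-B estimate, and use those corrected values for your droplets.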